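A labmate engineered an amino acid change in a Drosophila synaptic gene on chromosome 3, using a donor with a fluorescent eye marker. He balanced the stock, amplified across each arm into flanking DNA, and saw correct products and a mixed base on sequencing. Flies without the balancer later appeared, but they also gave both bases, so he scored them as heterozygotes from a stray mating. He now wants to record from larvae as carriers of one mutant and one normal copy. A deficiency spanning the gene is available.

The recordings should wait for one cross. His PCRs establish that the mutant sequence has the right immediate neighbours, which would also be true inside a large tandem duplication that preserved a normal copy. In a balanced fly, the balancer provides the normal base regardless. The flies he dismissed could be strays, but they could also be homozygotes carrying both versions on each chromosome. There is too little evidence on frequency to assume either explanation.

1. Cross the stock to the deficiency and select offspring carrying both the eye marker and the deficiency chromosome, using larvae or embryos if necessary. Sequence the site. This is the decisive step, because only the engineered chromosome can now supply template. Mutant sequence alone supports replacement, whereas a persisting normal base indicates another copy.
2. Measure dosage in the questionable flies by digital PCR, with an amplicon common to both versions. Divide their target-to-reference ratio by the wild-type ratio and multiply by two. Clean heterozygotes give two, duplication heterozygotes three and duplication homozygotes four.

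If both tests are normal, he can start recording. Otherwise he should continue.

3. Sequence the genome, ideally from homozygotes. Look for twice the usual depth and about half mutant reads, then use the edges of that region and junction reads to determine size and orientation.
4. Establish which repeat is mutant. Select a rare restriction site found only in the engineered copy, predict the fragments for each order, and compare them on a pulsed-field blot.
5. Sequence cDNA from animals carrying the allele over the deficiency, and quantify each protein by mass spectrometry against labelled normal and mutant peptides. Residual normal protein could hide a synaptic defect even when total protein looks ordinary.
6. Inspect the interval for neighbouring or intronic genes whose extra dose might alter the recordings.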